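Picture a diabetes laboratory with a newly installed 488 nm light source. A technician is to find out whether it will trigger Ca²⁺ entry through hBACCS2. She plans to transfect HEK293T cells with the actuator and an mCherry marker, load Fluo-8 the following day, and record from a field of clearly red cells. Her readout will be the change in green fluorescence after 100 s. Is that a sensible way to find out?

You will remember that choosing cells by redness backfires in HIT-T15 β-cells. There, more hBACCS2 means a smaller response, usable Orai is limiting, and we co-express the channel. But look at what is in her dish. These are HEK293T cells. Nearly all of them respond to the actuator alone, and giving them extra ORAI1 adds nothing, so channel supply is no obstacle. Her plan is sound. She should transfect the plasmid she has, find her field of red cells and turn on the light.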